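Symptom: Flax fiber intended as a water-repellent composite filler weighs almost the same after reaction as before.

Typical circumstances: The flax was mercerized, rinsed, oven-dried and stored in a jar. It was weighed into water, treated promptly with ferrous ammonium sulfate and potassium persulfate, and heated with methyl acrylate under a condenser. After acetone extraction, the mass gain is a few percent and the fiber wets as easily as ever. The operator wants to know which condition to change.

Likely cause: The fiber had no time to swell again. Drying probably closes the pores of mercerized cellulose and hides its grafting sites. This can make the difference between almost no gain and nearly doubling the mass. A nitrogen purge cannot open pores, and air is acceptable for this initiator under a condenser. Cutting the iron to reduce radical scavenging may lower the yield.

Remedy:

1. Stir 0.5 g of dry flax slowly in 100 mL of water for 24 hours at room temperature. This is the step to fix first. Prepare replicates, along with matching portions that enter the water just before reaction.
2. Keep each portion in its water, in a flask with a condenser inside a fume hood.
3. Warm to 40 °C, add equimolar iron salt and persulfate, and stir for 10–15 minutes. A few millimolar of each is a starting guess to refine by trial.
4. Slowly add distilled methyl acrylate to 0.24 mol/L and hold at 55–65 °C for two hours.
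5. Wash with water, Soxhlet-extract with acetone for 72 hours, and dry. Confirm that a second extraction removes no more mass.
6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.
7. Check that the infrared ester band near 1735 cm⁻¹ has grown relative to mercerized flax, since hemicellulose also absorbs there.

The evidence for these conditions is narrow, and flax may need a different soak. If the soaked portions do better, lengthen the soak until grafting levels off.

If the problem persists: Look for a cool reaction mixture, too little persulfate, a shortened hold or an altered water-to-fiber ratio. Any of these can cost most of the yield. Try nitrogen only after checking them.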